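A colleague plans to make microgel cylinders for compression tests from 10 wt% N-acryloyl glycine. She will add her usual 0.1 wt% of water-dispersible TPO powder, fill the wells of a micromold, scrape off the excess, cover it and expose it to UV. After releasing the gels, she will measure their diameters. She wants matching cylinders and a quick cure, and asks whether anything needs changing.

The initiator loading deserves a moment's thought, because there is a setting where it ruins uniformity. When 25 wt% N-acryloyl glycine is broken into droplets in oil in a coaxial glass device, 0.1 wt% powder gives a size coefficient of variation above 50%. The powder's surfactant is thought to interfere with the way drops detach, and the remedy there is 0.001 wt% with about 20 minutes of UV.

Her cylinders, however, take their dimensions from the wells. Nothing has to pinch off from a nozzle, so there is no droplet formation to disturb. Each covered well is much like a small piece of film, and in films at 10 wt% monomer, raising the powder to 0.1 wt% roughly halves the gel time. Cutting it a hundredfold would slow her work without improving the diameters.

The plan is sound. She should keep 0.1 wt%, make her normal check that the gels have set before releasing them, and go on to the compression tests.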